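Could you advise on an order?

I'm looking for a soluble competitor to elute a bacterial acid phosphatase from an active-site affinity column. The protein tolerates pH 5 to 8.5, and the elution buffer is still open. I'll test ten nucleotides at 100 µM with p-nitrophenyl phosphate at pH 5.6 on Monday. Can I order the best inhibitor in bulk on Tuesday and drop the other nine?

Your purchase would rest on one condition, although you are free to work in many. When ligand effects depend on conditions, an apparent loser in one can be the winner in another. Monday's acidic assay could thus eliminate your most useful eluent.

Hold the order for another day. An acid phosphatase can be stimulated at pH 5.6 by a nucleotide that inhibits it at pH 8, an unexplained effect known from very limited evidence. Test all ten at both values, using acetate and Tris, an NaOH stop and separate vehicle controls. Retain those that inhibit at either. Then vary substrate and inhibitor at the effective pH to check for competition, and try a small elution at that pH before you buy.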